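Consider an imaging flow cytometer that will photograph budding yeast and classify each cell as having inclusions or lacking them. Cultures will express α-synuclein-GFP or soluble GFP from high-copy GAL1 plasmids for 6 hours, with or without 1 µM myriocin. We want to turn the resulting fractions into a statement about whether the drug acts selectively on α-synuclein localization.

For each protein, define D as the treated fraction with inclusions minus the untreated fraction. A large D could arise from GFP, from membrane attachment or from something peculiar to α-synuclein. Soluble GFP tests only the first possibility, and stays diffuse. Yet a short plasma membrane anchor suffices to put GFP into inclusions in most treated cells. It follows that we also need D for GFP bearing a C-terminal Ste18 tail, expressed at a similar level. Measure all three, and withhold the claim of selectivity if anchored GFP and α-synuclein give similar values.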